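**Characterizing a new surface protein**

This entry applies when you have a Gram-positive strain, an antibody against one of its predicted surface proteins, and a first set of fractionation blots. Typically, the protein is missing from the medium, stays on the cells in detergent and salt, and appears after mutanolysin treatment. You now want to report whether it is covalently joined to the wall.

1. Add a sorting-motif mutant or a strain lacking every sortase, including pilus sortases. This is essential because tight non-covalent retention can reproduce the whole pattern above.
2. Include a target deletion to establish antibody specificity.
3. Save the medium. Treat separate aliquots with buffer, 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (one hour, 42 °C), and mutanolysin with 0.5 M sucrose and protease inhibitors. Salt and detergent extract different proteins.
4. Equalize loading by optical density times culture volume so that strains are comparable. Probe a known non-covalent binder to show that the washes worked.
5. Inspect all fractions, because the mutant's digest may remain strongly positive. Redistribution into medium or washes supports motif-dependent or sortase-dependent anchoring.
6. If the strains match, fractionation is inconclusive. Test retention on purified walls boiled in SDS, or identify the linked peptide by mass spectrometry.
7. Report wild-type results alone as tight wall association. Only chemical analysis shows the bond directly.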